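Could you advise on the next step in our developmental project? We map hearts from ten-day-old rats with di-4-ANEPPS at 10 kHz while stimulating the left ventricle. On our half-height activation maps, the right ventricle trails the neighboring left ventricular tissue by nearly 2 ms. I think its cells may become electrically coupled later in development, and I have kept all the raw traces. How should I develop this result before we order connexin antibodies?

Half-height timing assumes one wavefront, but a thin right ventricle probably transmits septal fluorescence too. In mice, a slow second phase in the upstroke can add about 2 ms, which would cover your entire effect. Look for a fast rise followed by a slower climb in your late region. Then retime all pixels at the peak Savitzky–Golay derivative of the fast rise, and report both maps. Expect about half of any such error to remain. The mouse evidence is slim and rats may differ, so confirm the lag with unipolar electrograms before buying antibodies.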